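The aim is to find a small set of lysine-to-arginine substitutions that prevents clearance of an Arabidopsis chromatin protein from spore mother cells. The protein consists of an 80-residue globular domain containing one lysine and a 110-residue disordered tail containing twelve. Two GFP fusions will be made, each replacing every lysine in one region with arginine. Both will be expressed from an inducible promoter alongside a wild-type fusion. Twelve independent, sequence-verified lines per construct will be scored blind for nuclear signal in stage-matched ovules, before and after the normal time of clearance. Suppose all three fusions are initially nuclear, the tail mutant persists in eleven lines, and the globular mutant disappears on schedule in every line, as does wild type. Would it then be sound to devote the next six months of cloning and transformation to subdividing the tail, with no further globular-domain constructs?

Persistence in eleven of twelve independent lines is hard to attribute to insertion site or an occasional line with excessive expression, particularly when all the wild-type and globular-mutant lines clear on schedule. Sequence verification excludes unintended coding changes, and blind scoring of stage-matched ovules makes observer bias or mistimed sampling unlikely. One exceptional line does little to weaken that contrast.

Nuclear fluorescence is an indirect measure of the protein, so its source matters. Continued transgene expression could replenish the signal, but all three constructs share the inducible promoter. Cleaved GFP could outlast its partner, but it would tend to spread through the cytoplasm as well, and the other fusions leave no such signal. Cleavage peculiar to the tail mutant remains conceivable, though nothing points to it. The globular mutant's disappearance cannot reflect a failure of expression or import, since it was initially nuclear, and its normal timing argues against general instability.

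Twelve substitutions could affect chromatin binding or other modifications as well as ubiquitination, even though arginine preserves the charge. That would complicate a claim about mechanism. The aim, however, is to find substitutions that prevent clearance, and any of those routes would meet it.

Could the globular lysine still matter? It is the only lysine in that domain, so the existing construct has already tested the only available substitution there, and clearance continued. More decisively, the tail mutant persists with that lysine intact. A sufficient set therefore lies wholly within the tail. The globular residue might contribute in combination with a partial tail mutant, but nothing suggests this, and testing such combinations would double the constructs. The more realistic risk is that tail lysines substitute for one another, making the smallest effective set larger than hoped. Subdivision is the direct way to find that out.

It is sound to spend the six months on the tail and make no further globular-domain constructs. Confidence in the choice of region is high, although the number of substitutions ultimately needed remains open.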